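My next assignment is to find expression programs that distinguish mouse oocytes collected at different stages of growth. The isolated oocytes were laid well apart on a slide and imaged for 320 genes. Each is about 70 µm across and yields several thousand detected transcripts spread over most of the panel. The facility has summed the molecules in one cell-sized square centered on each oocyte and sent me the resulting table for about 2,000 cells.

Cell-sized squares cause trouble for independent component analysis when they catch only sparse scraps of small cells. Related genes then barely covary, and components can shrink to one gene each. Here, though, a square contains an entire 70 µm oocyte with thousands of transcripts, so there are ample counts for shared variation to show. I have no reason to enlarge the squares or compare widths. I will normalize the existing table, fit the components as usual, and interpret their gene loadings against growth stage.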